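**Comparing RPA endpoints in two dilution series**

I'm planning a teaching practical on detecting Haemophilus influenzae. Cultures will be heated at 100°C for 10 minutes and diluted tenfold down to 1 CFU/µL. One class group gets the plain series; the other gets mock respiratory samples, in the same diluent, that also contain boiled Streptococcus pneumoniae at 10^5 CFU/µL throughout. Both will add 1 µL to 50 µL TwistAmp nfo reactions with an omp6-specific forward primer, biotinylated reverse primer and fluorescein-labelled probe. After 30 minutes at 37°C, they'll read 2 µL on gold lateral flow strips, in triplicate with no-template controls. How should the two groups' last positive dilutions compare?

I start with what makes a test line: gold is captured when one product carries both fluorescein and biotin. That normally requires the probe to bind the omp6 amplicon, be cut by Nfo and be extended on a strand made from the biotinylated primer. Pneumococcus lacks this target, so it shouldn't produce a line.

Could it hide one, though? Background DNA can tie up recombinase and inhibit RPA. But 1 µL brings in 10^5 CFU, and with a genome of about 2 Mb that is roughly 0.2 ng, perhaps a nanogram allowing for chains and dead cells. I'd expect trouble at hundreds of nanograms or more. The accompanying debris is also slight, boiled and diluted fiftyfold, so I doubt either will shift a tenfold endpoint.

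What would I see with no Haemophilus at all? The strips should show only the control line, although primer-probe artefacts or amplicon carried over from opened tubes can give false test lines. Either would have to be frequent to extend an endpoint, and the no-template controls should reveal that. A pneumococcus-only tube would complete the demonstration of specificity.

I expect both groups to reach the same last positive dilution, with the 2 µL diluted in running buffer as usual. The absolute endpoint depends on the primers, but tens of CFU per reaction, give or take tenfold, is a reasonable rough guess. Near that limit, sampling of a few copies can give mixed triplicates or an occasional one-step difference in either direction, which wouldn't by itself indicate pneumococcal interference.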